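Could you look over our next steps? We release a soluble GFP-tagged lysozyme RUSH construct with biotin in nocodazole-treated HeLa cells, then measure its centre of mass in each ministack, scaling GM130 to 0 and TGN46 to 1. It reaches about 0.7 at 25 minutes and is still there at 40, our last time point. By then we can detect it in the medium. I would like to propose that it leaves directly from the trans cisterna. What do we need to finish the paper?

Hold off on that model, because your cargo may already be concentrating in the trans-Golgi network (TGN). A centre of mass is Σfᵢxᵢ, where fᵢ is the fraction of cargo at position xᵢ. If 30% is at 0 and 70% is at 1, you read 0.7 with nothing in the trans cisterna. Biotin release is effectively irreversible, so the ER keeps supplying the cis side even after secretion starts. Measuring more stacks will not remove that bias.

1. First, extend the chase to at least 60 minutes. Choose an endpoint when the ER has emptied but the Golgi is still measurable. Cycloheximide limits new synthesis, although the existing pool must still drain.

2. Add galactosyltransferase as a trans-Golgi reference, and ask whether lysozyme first matches it and then passes it. Inspect individual stacks for broad profiles, which suggest mixed pools.

3. Do immunogold electron microscopy at 25–40 minutes. Orient stacks with GM130 and define the TGN as the tubulovesicular region beyond the last cisterna, since TGN46 may miss subdomains. Report the percentage of gold in each cisterna and the TGN across more than 15 stacks. Separate cis and TGN peaks would expose a misleading average.

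4. Give the reporter a cleavage site for furin, a mainly TGN protease, placed to produce a clear size shift. Immunoblot lysate and medium over time. Mostly intact cellular protein with only cleaved secreted protein supports passage, though furin also acts after the Golgi. Intact protein in the medium could mean bypass, incomplete cleavage or lysis.

Conclude TGN passage if imaging, ultrastructure and processing agree. For now, report cis-to-trans progression, with TGN passage likely but untested. Naming the budding site requires correlative light and electron microscopy. Continued influx is the probable rather than proven cause of such plateaus, and results differ between labs, so let these checks decide for your construct.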